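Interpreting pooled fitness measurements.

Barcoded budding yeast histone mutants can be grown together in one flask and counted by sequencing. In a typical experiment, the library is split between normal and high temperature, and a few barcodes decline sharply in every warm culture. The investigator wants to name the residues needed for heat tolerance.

A barcode reports on its whole strain, including any secondary mutation or genome doubling, and replicate flasks inherit the same faults. Even a severe defect may disappear or deepen when the allele is remade. Integrate each candidate into a fresh haploid, cross in the second H3-H4 deletion, and construct the wild type likewise. Check DNA content against known haploids and diploids before crossing, because diploidized cells still mate. Test several independent isolates at both temperatures. Credit the residue when the defect reappears and segregates with it. Until then, describe only the library strain as heat sensitive.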